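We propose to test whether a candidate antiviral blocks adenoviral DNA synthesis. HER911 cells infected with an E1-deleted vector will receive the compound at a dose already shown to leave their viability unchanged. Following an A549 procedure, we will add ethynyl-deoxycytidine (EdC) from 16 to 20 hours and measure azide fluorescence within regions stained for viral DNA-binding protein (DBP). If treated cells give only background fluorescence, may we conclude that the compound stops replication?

Most reviewers would ask whether the compound simply kills the cells, but the chosen dose answers that. My concern is that success is defined as the loss of a signal which these particular cells have not been shown to produce. A precursor supplied in the medium becomes a label only after host enzymes have processed it. That ability doesn't always carry over between lines, probably because the enzymes differ in their tolerance of altered substrates. Where it is missing, normal synthesis and complete inhibition look alike.

In this proposal, background fluorescence is the expected result even for an inert compound. EdC labels adenoviral DNA in A549 cells, but fails to do so usefully in HER911 and HEK293, despite ongoing replication. The authors would either credit the compound falsely or, on finding their vehicle controls equally dark, lose the experiment.

I recommend replacing EdC with 50 µM 5-vinyl-2′-deoxyuridine (VdU) over the same interval. Fix in 3% paraformaldehyde for 15 minutes, quench, permeabilize, and stain DBP with a far-red secondary. Detect VdU with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for four hours at 37°C. The budget should name this probe, because its intercalation accelerates the reaction and conventional tetrazine dyes fail. Vehicle-treated infected cells must first show signal in DBP compartments above that of infected cells given probe without VdU. The compound's effect should then be reported as a reduction from that vehicle signal.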